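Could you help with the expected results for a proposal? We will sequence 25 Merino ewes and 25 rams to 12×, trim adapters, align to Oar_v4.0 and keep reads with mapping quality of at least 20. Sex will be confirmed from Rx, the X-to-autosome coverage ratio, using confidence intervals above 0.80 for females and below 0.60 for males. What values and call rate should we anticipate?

Your criteria were developed on one kind of subject and are about to judge another. Forecasts made that way lean toward the original, coming out too high wherever it gave more. Chemists who bombard fluorinated liquids with aluminum face the same difficulty: scaling from a productive salt can greatly overstate the signal from a similar-looking one, so each family needs its own measured response.

Your productive reference is the human genome, where females score about 1.0 and males 0.5. With your pipeline, expect roughly 0.74 and 0.42. Incomplete assembly may be responsible, though that is untested. The rams should pass, but typical ewes will be undetermined, and 12× coverage cannot remove a systematic shift.

Write instead that cutoffs will be set between the observed clusters, after plotting all 50 animals and confirming two modes. Give provisional criteria of XX when Rx minus 1.96 standard errors exceeds 0.65, and XY when Rx plus 1.96 standard errors is below 0.50. These should recover the ewes, but they lack independent validation, so include a comparison with your recorded sexes.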